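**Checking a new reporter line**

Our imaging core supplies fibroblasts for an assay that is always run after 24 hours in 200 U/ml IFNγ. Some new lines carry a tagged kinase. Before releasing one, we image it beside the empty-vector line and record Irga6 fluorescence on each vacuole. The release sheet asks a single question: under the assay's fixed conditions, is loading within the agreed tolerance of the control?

1. Confirm the scope of the claim. Strong induction can hide an inhibitory effect, which matters when someone asks whether a kinase can affect loading at all. This sheet concerns only 200 U/ml, so proceed at that dose without titrating.

2. Prime both lines together for the usual 24 hours, because the check should reproduce the conditions in which they will be used.

3. Pick vacuoles in phase contrast, starting with 20–40 per line per run. Picking by Irga6 signal would exclude weakly coated ones.

4. Record fluorescence as usual, with background subtracted and one unsaturated exposure throughout, so that values are comparable and partial losses remain visible.

5. Divide the new line's mean by the control mean in each independent run. Calculate a confidence interval across runs, since vacuoles on one coverslip are not independent replicates.

6. Release the line if the interval lies within tolerance. Write the dose and duration beside the result, so that users know which conditions were certified.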